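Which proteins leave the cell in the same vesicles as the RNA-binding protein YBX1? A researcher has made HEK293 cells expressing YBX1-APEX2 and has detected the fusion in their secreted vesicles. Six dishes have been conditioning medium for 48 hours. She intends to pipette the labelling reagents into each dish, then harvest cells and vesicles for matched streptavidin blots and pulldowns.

A streptavidin signal records the tagging achieved during the brief peroxide pulse, so what matters is the state of the sample in that minute. In her dishes, the cells would label, but the vesicles would be scattered through medium, where they can stay essentially unmarked despite containing APEX2. Dilution is the proposed reason, though it has not been distinguished from peroxide loss or radical scavenging.

Because no subsequent spin adds biotin, she must gather the vesicles ahead of the pulse. She should withdraw and clear the medium, concentrate it roughly tenfold by ultrafiltration, and make a polymer-precipitated pellet, leaving the cells for their own reaction.

Because her question concerns shared packaging, the membranes must remain intact. The reagents cross them, so she can gently overlay the pellet with biotin-phenol (500 µM, 30 minutes), followed by H2O2 (1 mM, one minute). Lysis comes only after quenching and washing in 10 mM ascorbate, 5 mM Trolox and 10 mM azide.

Finally, because the evidence is narrow, she should confirm that her smear clearly exceeds that of a pellet denied peroxide.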